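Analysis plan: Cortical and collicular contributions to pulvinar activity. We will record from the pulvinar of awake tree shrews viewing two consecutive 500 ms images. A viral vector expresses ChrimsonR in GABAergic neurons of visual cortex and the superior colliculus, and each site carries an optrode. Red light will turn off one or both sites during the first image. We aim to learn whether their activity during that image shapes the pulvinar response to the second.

Pulse rates will be fixed separately for each site before pulvinar responses are analyzed. A rate derived from opsin and GABA-A decay could be several times too high, leaving cortex inhibited during the second image. Ongoing silencing would then masquerade as an effect of stimulus history.

We will start at 10 Hz in cortex and 20 Hz in the colliculus, using 2 ms, 2 mW pulses. These values come from sparse mouse data and may not transfer, so both sites will receive 500 ms trains at 5, 10, 20 and 40 Hz, with about 20 repeats each.

For inhibited units, suppression is defined as 1 − (firing during the train / firing in the preceding 4 s). We will select the lowest frequency giving nearly total suppression, and require recovery to occupy only a small fraction of the second image. If none qualifies, we will vary power and width.

If one laser serves both sites, we will use the lower rate, report any partial silencing, and match the single-site comparisons to it. Interpretation will allow for collicular GABAergic projections inhibiting distant targets.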